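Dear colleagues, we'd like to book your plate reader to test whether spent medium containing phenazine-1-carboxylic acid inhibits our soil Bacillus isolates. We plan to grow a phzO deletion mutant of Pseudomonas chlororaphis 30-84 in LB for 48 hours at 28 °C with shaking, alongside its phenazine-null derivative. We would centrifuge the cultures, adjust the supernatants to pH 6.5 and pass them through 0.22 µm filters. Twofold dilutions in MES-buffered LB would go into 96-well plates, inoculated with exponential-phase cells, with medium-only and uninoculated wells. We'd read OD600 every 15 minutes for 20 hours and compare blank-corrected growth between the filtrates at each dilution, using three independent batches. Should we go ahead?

Let's follow the supernatant from flask to well and see what could separate the two growth curves. Deleting phzO blocks conversion of phenazine-1-carboxylic acid (PCA) to its hydroxylated derivatives, so we should have essentially one phenazine to consider. Both cultures will also consume nutrients and release other antimicrobials, but the phenazine-null filtrate provides that background at every dilution. Losing phenazines may shift other secreted products, which would limit a claim about pure PCA, but our question concerns spent medium containing it.

Next comes the pH adjustment. Two days in LB usually leaves a Pseudomonas culture alkaline, and PCA enters cells more readily as the neutral acid, so unequal pH could mislead us. Setting both supernatants to 6.5 and diluting in MES addresses that. With a pKa of roughly 4.2, PCA will be more than 99% ionised, making precipitation unlikely. It will also be less potent than in acidic conditions, so a negative result would apply to this pH. The titrant adds a little salt, but probably too little to matter against that already in LB.

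Could the filter remove our compound? Some membranes adsorb aromatic molecules, but the soluble anion is unlikely to be stripped substantially from millilitres of rich broth. MES binds metals only weakly, so it should not introduce iron starvation either.

Finally, we have a coloured, redox-active compound in an optical assay. PCA absorbs mainly near 370 nm and contributes very little at 600 nm, and the uninoculated wells cover residual background. Bacillus can clump or form pellicles, but readings every 15 minutes should let us distinguish erratic late traces from delayed or slower growth.

I would go ahead as planned. I am fairly confident that none of these risks undermines the comparison, and we can read reduced growth relative to the matched null filtrate as inhibition associated with PCA production at pH 6.5.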